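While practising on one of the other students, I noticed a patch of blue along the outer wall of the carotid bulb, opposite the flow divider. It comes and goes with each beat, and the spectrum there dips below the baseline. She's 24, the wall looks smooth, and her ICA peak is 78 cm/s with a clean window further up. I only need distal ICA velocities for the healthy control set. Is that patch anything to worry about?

No, that's normal flow separation. As the bulb widens, fast flow hugs the divider while blood along the outer wall briefly recirculates, giving the blue patch and the dip below baseline. It's typical of a young, healthy bulb, and her smooth wall, 78 cm/s peak and clean window all fit.

For your control measurements:

1. Sample a straight ICA segment at least 2 to 3 cm beyond the bulb, using the same location in everyone.
2. Centre a 1.5 to 2 mm gate and keep the angle consistent, at 60 degrees or less, with the cursor parallel to the wall.
3. Average peak systolic and end-diastolic velocities over three steady beats.

She can stay in your healthy set.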